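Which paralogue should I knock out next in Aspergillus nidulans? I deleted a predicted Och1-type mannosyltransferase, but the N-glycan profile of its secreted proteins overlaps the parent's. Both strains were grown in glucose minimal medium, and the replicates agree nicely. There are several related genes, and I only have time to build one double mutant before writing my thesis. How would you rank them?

Most people would pick the closest homologue, but that assumes another enzyme is covering for yours. Your parent may simply not be making the product, in which case a double mutant could look identical too. Minimal medium does this to *A. fumigatus*: its Och1-dependent glycans are undetectable there, yet appear in Sabouraud broth.

Repeat your comparison with minimal medium and Sabouraud side by side. Include another medium or two, as that behaviour may not transfer to your species. Keep to one lot of each and work up uninoculated samples so that broth glycans cannot fool you. Spend your cloning time on complementing the existing mutant from a constitutive promoter.

Then examine the profiles, including the region beyond Man9. If the parent gains peaks that mutant and blank lack, and complementation brings them back, you have a phenotype without another knockout. If the constitutive strain alone gains peaks, your enzyme functions and you should keep searching for inducing conditions. If everything still overlaps, verify expression. Only then would I start ranking paralogues.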